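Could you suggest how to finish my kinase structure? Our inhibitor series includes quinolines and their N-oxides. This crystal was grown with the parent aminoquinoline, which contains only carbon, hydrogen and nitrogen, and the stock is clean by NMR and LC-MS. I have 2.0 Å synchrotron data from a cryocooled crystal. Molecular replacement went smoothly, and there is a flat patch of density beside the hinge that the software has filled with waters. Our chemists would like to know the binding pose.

A hurried model could have the quinoline flipped, giving your chemists the wrong hinge contacts. Orientation deserves most of your attention, and ordinary ligand fitting will settle it.

Connectivity becomes a concern with the N-oxides in your series. Their oxygen can shift from nitrogen onto carbon, possibly driven by the beam, and its position has to be read from omit density. Your parent compound has no oxygen to shift, so you can use its structure as drawn.

First, delete the waters from the pocket, refine the protein and calculate a difference map. Generate one set of restraints from the aminoquinoline. Place the ring using its fused outline and substituents, since carbon and nitrogen will look nearly alike at 2.0 Å. Try the flipped pose too, and keep the orientation that explains the density and makes sensible hydrogen bonds.

Then refine, restore any waters the map supports, and check for residual peaks, clashes and unusual B-factors. If the fit holds, deposit the aminoquinoline and send that pose to the chemists.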